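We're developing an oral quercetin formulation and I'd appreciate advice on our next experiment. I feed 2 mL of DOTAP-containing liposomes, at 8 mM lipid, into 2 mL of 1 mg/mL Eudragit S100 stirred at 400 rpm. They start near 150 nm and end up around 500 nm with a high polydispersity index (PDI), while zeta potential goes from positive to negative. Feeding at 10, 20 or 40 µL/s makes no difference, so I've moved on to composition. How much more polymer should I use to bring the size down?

Try delivering the whole 2 mL within a few seconds, into vigorously stirred excess polymer, before you start a concentration screen. Your present additions take 200, 100 and 50 seconds. In all of them, liposomes that have already become negative share the vial with incoming positive ones, and they probably bind each other. That would explain why the sizes are both large and alike, and extra S100 alone is unlikely to fix it.

Begin by recording size, PDI and zeta potential for a fresh uncoated stock, then dilute it to 5 mM lipid. Your 8 mM is approaching the region, around 10 mM, where visible aggregates can form.

Prepare 2 mL portions of 2.5 mg/mL S100 in 100 mM phosphate, pH 8. Set them on ice and have the stirrer at 1000 rpm before any liposomes go in.

Now run the comparison that matters most. Add the liposomes at 20 µL/s, at 250 µL/s (eight seconds), or in one brisk stroke of a pipette, making three separate batches each way. Stir for 30 minutes. You need the slow group again because the other conditions have changed.

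Measure every batch and adopt the addition that reliably brings size and PDI closest to your stock. Well-dispersed coated vesicles may be some tens of nanometers larger than bare ones, whereas tripling suggests clusters. Expect zeta potential to look similar in all groups, so don't rank by it. Cross rate off your list only if the pipette stroke also brings no benefit.

If the particles remain large, change one thing at a time: stir faster, dilute the lipid further or raise the DOTAP fraction. Then bracket the polymer, for example at 1.5 and 3.5 mg/mL. Too little S100 causes aggregation, but a benefit above 2.5 mg/mL is unestablished, and some coating polymers give larger particles at higher levels.

Finally, inspect your preferred batch by electron microscopy, even if its PDI is good. This advice derives from one bench formulation with no known optimum rate, so let your replicates tell you how much you gain.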